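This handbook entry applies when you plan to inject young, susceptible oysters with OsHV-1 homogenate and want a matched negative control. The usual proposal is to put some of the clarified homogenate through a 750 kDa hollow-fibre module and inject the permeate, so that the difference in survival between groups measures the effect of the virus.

1. Start with two modules, 750 kDa and then 500 kDa. The first alone lets through roughly 5% of the genomes, enough to kill your controls. After both, expect a trace qPCR signal at most and no killing. Do not assume that 500 kDa alone will do, since in series it receives only a twentieth of the load.
2. Run about 10 ml of full-strength homogenate through the actual modules you will use. Diluted feed would make the test too easy. Whether virus gets across by oversized pores or by a small leak, the same test applies.
3. Restore the fractions to the starting volume and run qPCR on feed, retentate and permeate. Equal volumes make the concentrations comparable.
4. Multiply genomes per µl by 100 to obtain the dose per oyster. Even 95% removal leaves a hundred thousand out of two million.
5. Inject susceptible oysters with 100 µl of permeate, feed or seawater, follow survival, and test survivors by qPCR. Genome counts alone do not measure infectivity.
6. Accept the control only when feed kills and the permeate group stays as healthy and uninfected as the seawater group.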